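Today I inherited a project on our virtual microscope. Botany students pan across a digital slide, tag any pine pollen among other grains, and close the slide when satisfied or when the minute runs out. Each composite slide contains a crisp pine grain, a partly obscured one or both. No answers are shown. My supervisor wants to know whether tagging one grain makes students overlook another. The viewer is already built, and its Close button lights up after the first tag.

The Close button is what worries me, because it promises a grain without saying so. Students must keep panning until their first tag and can leave straight afterwards. That should lift detection of lone grains while scarcely helping anyone find both. I will be computing P(crisp found alone) × P(obscured found alone) − P(both found) per student, so the extra persistence would be counted as subsequent search misses.

I'll have Close enabled from the start and put "There may be zero, one or two pine grains" on the opening page. A few pine-free slides will make that true. Each two-grain slide also needs two counterparts, in other blocks, with one pine grain or the other swapped for different pollen.

I don't know how large the distortion is with panning, so I'll pilot. On one-grain slides I'll compare total time for misses and hits, treating timeouts as sixty seconds. If students miss only when the clock expires, they probably still feel owed a grain. My write-up will give the wording, the button's behaviour and both accuracies.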